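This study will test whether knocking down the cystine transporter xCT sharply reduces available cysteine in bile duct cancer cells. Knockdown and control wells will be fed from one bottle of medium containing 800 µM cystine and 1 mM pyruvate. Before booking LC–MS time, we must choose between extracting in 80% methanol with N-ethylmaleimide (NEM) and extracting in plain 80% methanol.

We will extract with NEM. Cys–NEM needs extra care when pyruvate differs between conditions, because in these cells pyruvate binds cysteine in an adduct that NEM extraction depletes, and a fall in free cysteine may go unseen. Here all wells share one medium, and the question concerns a large change in supply, which the usual assay handles well. Plain methanol cannot quantify cysteine. We will therefore use 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, and compare Cys–NEM directly as chemically available cysteine.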